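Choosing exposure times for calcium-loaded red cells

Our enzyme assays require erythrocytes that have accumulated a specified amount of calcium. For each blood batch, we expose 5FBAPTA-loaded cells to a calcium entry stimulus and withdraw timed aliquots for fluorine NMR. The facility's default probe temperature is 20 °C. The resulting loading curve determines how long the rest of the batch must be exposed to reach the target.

A curve built from two peaks will make you overshoot. At 20 °C, roughly a third of the chelated calcium is invisible, apparently held in a complex of chelator and protein.

1. Wash each aliquot in calcium-free saline, because external calcium and leaked indicator distort the reading.
2. Freeze and thaw it, then collect a relaxed spectrum at 37 °C. Lysis and warmth together reveal the broad peak near 7.3 ppm.
3. Fit that peak (P) alongside those at 0 ppm (F) and 5.8 ppm (B). Correct the baseline gently so that P survives.
4. Find total chelator per liter of cells, C, with a known spike of its potassium salt, since areas alone give only proportions.
5. Plot C × (B + P)/(F + B + P), less its starting value, against time. P belongs in the numerator because it also holds calcium.
6. Read the exposure time where this curve meets the target.
7. Confirm that P rises in an aliquot given ionophore and calcium. Its identity is unproven and its share may vary, so never substitute a fixed factor.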